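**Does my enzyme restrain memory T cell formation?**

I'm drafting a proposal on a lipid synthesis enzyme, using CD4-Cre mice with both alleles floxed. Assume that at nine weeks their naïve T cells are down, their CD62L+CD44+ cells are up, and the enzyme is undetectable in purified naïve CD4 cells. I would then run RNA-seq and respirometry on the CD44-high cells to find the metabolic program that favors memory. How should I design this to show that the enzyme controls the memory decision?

**Best answer**

First establish whether those CD44-high cells lack the gene. When naïve cells decline in a CD4-Cre knockout, cells that escaped deletion can populate the CD44-high compartment of either lineage, even in young animals. Your naïve CD4 result applies only to naïve CD4 cells. You could spend the whole sequencing budget on cells that still make the enzyme.

At nine weeks, sort CD4 and CD8 cells into naïve, CD62L−CD44+ and CD62L+CD44+ fractions. Test all six by genomic PCR that tells the floxed allele from the deleted one.

Fully deleted fractions can go forward to profiling, with altered differentiation and homeostatic expansion both considered as explanations. If undeleted cells have taken over, your finding is that mutants fail to persist or compete, and the extra cells give no support to enhanced mutant memory.

For a mixture, start by trying qPCR of the floxed exon. Normalize to an unaffected locus and to Cre-negative floxed cells, and calculate r = 2^(−ΔΔCt). With your two floxed alleles, the share of cells retaining a copy is between r and min(2r, 1). Remove that share from your counts. Bulk profiles of such a fraction can look misleadingly close to wild type.

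Should you find outgrowth, you can examine survival and division using young mice and subsets with verified deletion. Follow persistence with 1 mg BrdU intraperitoneally, then 0.8 mg/mL in the water for 14 days and a 60-day chase. Follow division by giving Rag-deficient hosts 2–6 million CFSE-labeled cells intravenously, reading lymph node homing on day 2 and dye dilution on days 4–7.

For the enzyme's role in established memory, immunize mice carrying an inducible Cre, delete after effector contraction, and confirm deletion in those memory cells too. Make subset genotyping your first aim, and reserve RNA-seq and respirometry for the populations that prove to be mutant.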